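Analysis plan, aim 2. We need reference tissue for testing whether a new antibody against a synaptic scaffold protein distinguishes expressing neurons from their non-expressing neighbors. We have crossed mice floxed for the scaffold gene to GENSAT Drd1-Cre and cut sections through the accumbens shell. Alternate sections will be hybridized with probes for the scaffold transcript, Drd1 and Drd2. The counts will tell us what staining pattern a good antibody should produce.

We will not assume that D2 neurons supply the expressing neighbors. This driver can remove a floxed gene's mRNA from most shell D2 neurons, which could make a good antibody appear insensitive. Recombination is permanent, so adult separation of Drd1 and Drd2 does not guarantee selectivity.

Cre-negative, conditional and germline-null sections will be hybridized together. The null is needed because a probe extending into retained exons can detect truncated transcripts, and a one-dot cutoff can score about a fifth of null cells positive. We will check the probe coordinates, run RT-PCR across the deletion, fix intensity and dot thresholds on the two reference genotypes, and score blind.

For each cell type, retention will be calculated from positive fractions as (conditional − null) / (Cre-negative − null). The tissue will qualify only if retention is near zero in D1 cells and near 100% in D2 cells. Otherwise, we will test the antibody on Cre-negative and null sections alone.

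Evidence for D2 loss is limited to one gene's mRNA in one region, so our own counts will decide.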